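Dear Mira,

Whenever living things manufacture your readout, your intervention may reach the manufacturing too.

Feed soil sugar, and less carbon dioxide may come from its native organic matter, as though decay had slowed. Yet gross nitrogen release can rise. Possibly the microbes have changed fuel while continuing to digest the old material.

Or expose bacteria to oxidants and follow a promoter with a reporter enzyme. The response can look smaller than its messenger RNA indicates, probably because the oxidant spoils the enzyme or its production. Both measurements can understate what they represent. Now to your plan.

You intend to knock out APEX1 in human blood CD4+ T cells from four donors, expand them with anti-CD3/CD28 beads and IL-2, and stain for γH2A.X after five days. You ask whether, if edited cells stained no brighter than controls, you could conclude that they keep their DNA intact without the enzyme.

You would be asking altered cells to announce their own injuries, and silence may only mean that they can't. Your edit stands where the sugar and oxidant stood, with γH2A.X as the output. That mark arises at breaks and stressed replication forks. Without the enzyme that cuts abasic sites, and with less division, there may be fewer of both. You might call an essential enzyme dispensable.

In mice, healthy proliferating T cells stain brightly, and Apex1 deletion can lower the signal while abasic sites and apoptosis mount. Not every lab agrees, and in human cultures I only suspect it, so please check. Regard the stain as a measure of replication and repair signalling, and be prepared for brighter controls. Include resting cells as a baseline, add a division dye, and stain for annexin V. Then sort by division number and assay abasic sites with an aldehyde-reactive probe, especially beyond the second division.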